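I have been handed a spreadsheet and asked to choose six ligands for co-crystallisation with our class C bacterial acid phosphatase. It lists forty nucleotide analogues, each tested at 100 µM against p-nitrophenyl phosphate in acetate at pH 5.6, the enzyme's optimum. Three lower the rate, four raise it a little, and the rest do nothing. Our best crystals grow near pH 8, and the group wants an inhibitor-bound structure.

The compounds were ranked at pH 5.6, but the crystals grow near pH 8. A ligand can stimulate such an enzyme in acid and inhibit it in mild alkali, so this sheet cannot tell me what to reject.

I will rerun all forty in acetate at pH 5.6 and Tris at pH 8, with matching salt and magnesium. The enzyme will be slower at pH 8, so I will incubate longer, within the linear range. I will stop 60 µL samples in 100 µL of 3 M NaOH, read at 405 nm, subtract enzyme-free blanks and divide each rate by the vehicle rate at its own pH, without averaging the two ratios.

Anything that reproducibly inhibits at either pH stays on the list. The four stimulators get a dose series at both, and I will check the protein tag-free and by size exclusion. My six will come preferentially from pH 8 inhibitors confirmed by varying substrate and inhibitor. Evidence for reversal is thin, and inhibition does not guarantee crystals, but one extra buffer could change my shortlist.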